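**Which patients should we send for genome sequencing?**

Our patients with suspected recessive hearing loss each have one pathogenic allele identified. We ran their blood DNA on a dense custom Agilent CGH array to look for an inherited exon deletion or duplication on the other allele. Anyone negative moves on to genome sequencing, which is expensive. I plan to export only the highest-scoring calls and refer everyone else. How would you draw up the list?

**Best answer:** That export would refer people whose answer is already on the array. Short, real variants often only just pass ADM-2 threshold 6, whereas lengthy, low artifacts survive 8. The stricter setting can discard half your true findings while hardly improving precision.

Export at 6, with a two-probe minimum and absolute mean log2 ratio above 0.3. Retain calls where at least a third of the probes (two for three-probe calls) hit +0.5 or −0.8. Before declaring anyone negative, look along their gene by eye. These cutoffs apply only to non-mosaic variants.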